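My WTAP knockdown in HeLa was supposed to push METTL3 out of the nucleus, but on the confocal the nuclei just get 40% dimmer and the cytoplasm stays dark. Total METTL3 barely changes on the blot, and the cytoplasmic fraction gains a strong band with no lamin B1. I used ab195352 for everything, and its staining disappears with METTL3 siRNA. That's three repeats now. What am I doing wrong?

My best bet is that the export is real and your antibody is missing it. Although ab195352 detects both pools on a denaturing blot, it stains cytoplasmic METTL3 poorly, possibly because binding partners or folding hide the epitope. Your siRNA control shows that the staining is specific, but can't reveal an undetected pool. A stable total, dimmer nuclei and a lamin-free cytoplasmic band all agree.

Restain with Proteintech 15073-1-AP, titrated against METTL3 siRNA cells in both compartments. Measure background-subtracted intensity in a ring around each nucleus, comparing control, WTAP and METTL3 siRNA cells. Diffuse signal can look black in a slice scaled for nuclei, so if it reads near zero, reacquire with no offset clipping, a wider pinhole and more averaging, and sum a z-stack within a whole-cell mask. That won't rescue ab195352, so rely on fractionation until you can switch.

If whole-cell signal still falls with the new antibody, soluble METTL3 may be washing out. Fix in fresh 4% formaldehyde for 15 minutes, then permeabilize in 0.1% Triton for five, avoiding methanol or pre-extraction.

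If neither helps, METTL3 may be less firmly anchored without WTAP and leaking from nuclei during fractionation. Lamin B1 is insoluble and would miss that, so reprobe for a soluble nucleoplasmic protein. Live imaging of weakly expressed GFP-METTL3 is a good fallback because it avoids antibodies, fixation and lysis.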